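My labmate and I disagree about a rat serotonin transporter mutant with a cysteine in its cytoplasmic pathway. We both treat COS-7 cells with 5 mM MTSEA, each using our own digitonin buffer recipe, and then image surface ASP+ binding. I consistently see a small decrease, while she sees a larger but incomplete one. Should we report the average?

Such numbers arise when buffers permeabilize cells to different degrees, leaving different fractions of transporter modified. Even 5 mM MTSEA cannot be trusted to enter unaided, so both values, and their average, could understate the effect. Using one buffer, raise digitonin stepwise from zero to over 25 μg/mL and collect an MTSEA concentration curve each time, normalized to detergent-matched cells without reagent. Agree on the minimum dose where inhibition stops growing and fluoxetine-sensitive ASP+ fluorescence still outlines control cells. Report partial inhibition only if it also plateaus with MTSEA.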